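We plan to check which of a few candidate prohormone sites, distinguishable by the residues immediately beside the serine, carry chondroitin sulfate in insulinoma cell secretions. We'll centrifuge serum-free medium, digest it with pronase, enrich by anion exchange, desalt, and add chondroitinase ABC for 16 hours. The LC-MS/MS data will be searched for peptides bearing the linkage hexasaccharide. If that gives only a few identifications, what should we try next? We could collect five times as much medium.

Before scaling up, ask what else your enrichment collects. It selects by a property that many molecules share, and its product goes straight into a sensitive reaction. Anything that travels with the target can hinder that reaction, and more starting material brings more of it. Nanopore sequencing of blood cultures has a similar difficulty: steps meant to enrich microbial DNA can give extracts that disable the pores, probably through carried-over contaminants.

Your column selects for negative charge, so it concentrates nucleic acids too, even from centrifuged, serum-free medium. These are known to inhibit chondroitinase ABC. After 16 hours, the main remnant can still be an octasaccharide, which your search would ignore. Modified prohormones would drop off your list although their peptides had reached the instrument.

I would first search the same files for longer remnants. Keep the hexasaccharide at 993.2809 Da, and allow up to four extra disaccharides at 379.1115 Da each, plus sulfates at 79.9568 Da each. Then treat a desalted preparation with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Heat-inactivate, wash out the fragments by ultrafiltration, and only then add chondroitinase.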